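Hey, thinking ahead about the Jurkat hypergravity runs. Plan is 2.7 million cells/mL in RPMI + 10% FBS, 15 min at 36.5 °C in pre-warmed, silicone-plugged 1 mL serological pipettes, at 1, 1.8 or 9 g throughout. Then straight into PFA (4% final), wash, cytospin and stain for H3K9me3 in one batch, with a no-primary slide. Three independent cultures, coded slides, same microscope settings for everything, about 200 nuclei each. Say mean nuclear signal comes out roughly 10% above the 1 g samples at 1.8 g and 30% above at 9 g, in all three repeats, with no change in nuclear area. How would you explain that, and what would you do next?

The first consideration is whether loading and sealing the pipettes could alter H3K9me3. It might shift the baseline, but the 1 g cells experience the same shear, plugs, temperature and confinement. To produce this pattern, handling would have to differ systematically with acceleration in all three cultures, which is unlikely.

Sedimentation does vary with acceleration. At a rough settling speed of a few micrometres per second, cells cross a pipette bore in ten to twenty minutes at 1 g and in a minute or two at 9 g. Earlier contact and crowding could therefore be part of how the load acts. Oxygen shortage is a weaker explanation: consumption over 15 minutes would use very roughly a third of the dissolved supply. A packed layer could become more depleted, but inhibiting demethylases for a few minutes is unlikely to raise a slowly turning-over mark by 30%.

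That slow turnover also bears on what the staining means. Unchanged nuclear area argues against the same fluorescence simply being concentrated into a smaller footprint. However, antibody binding in fixed heterochromatin depends on epitope access as well as abundance, and chromatin can reorganise within minutes. Either would be a cellular response, but the no-primary slide cannot distinguish them.

The best reading is a rapid, graded increase in detectable H3K9me3 under hypergravity, consistent with a heterochromatin response through altered accessibility, added methylation or both. The next step is an immunoblot or histone mass spectrometry normalised to total H3: a matching rise would support added methylation, while a sufficiently precise flat result would favour accessibility. A short time course with recovery at 1 g would establish onset and reversibility, and a run in density-matched medium would test whether settling contributes.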